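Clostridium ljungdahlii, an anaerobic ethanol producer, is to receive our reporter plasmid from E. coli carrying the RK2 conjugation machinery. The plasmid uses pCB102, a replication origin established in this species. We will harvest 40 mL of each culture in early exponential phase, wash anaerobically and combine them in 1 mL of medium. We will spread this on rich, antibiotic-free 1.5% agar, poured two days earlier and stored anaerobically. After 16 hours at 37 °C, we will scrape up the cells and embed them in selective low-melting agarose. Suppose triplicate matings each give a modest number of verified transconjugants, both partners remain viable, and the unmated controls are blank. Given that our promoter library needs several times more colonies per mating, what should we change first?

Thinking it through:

Each colony requires a recipient to touch a donor, receive the plasmid, establish it and grow under selection. Verified transconjugants and blank controls show that this whole sequence works, and the survival of both partners argues against serious oxygen damage. Since pCB102 is established in this species and low-melting agarose allows gentle embedding, neither replication nor recovery is my first suspect.

Restriction could destroy some incoming plasmids. However, conjugation delivers a single strand, which partly escapes many restriction systems, and nothing you describe singles out methylation. It remains possible, but it only matters once the cells have made lasting contact, and none of your controls tells you how often that happens.

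RK2 has short, rigid pili and transfers far better between cells immobilised on a surface than in liquid. Assuming a standard 9 cm plate, your 1 mL covers about 60 square centimetres, giving a film roughly 170 micrometres deep around cells a few micrometres long. If your harvest contains around ten billion cells, they occupy only a percent or two of that liquid. Once drained, they would form a packed layer a few cells thick, so you have enough cells, provided the water goes away.

It may not go quickly. Two-day-old 1.5% agar can remain quite wet in closed anaerobic storage, and little evaporates from a covered plate. Both species can also swim. Your partners could therefore spend much of the 16 hours effectively in liquid, remaining healthy but seldom mating, which fits the outcome you describe.

I would first make the mating surface drier, using firmer plates of about 2.5% agar, dried uncovered in the anaerobic chamber until they absorb the suspension promptly. Compare them with your present plates by splitting one pooled cell mixture, keeping everything else constant. I am moderately confident that surface water is limiting you, though less sure that removing it will supply the entire increase your library needs.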